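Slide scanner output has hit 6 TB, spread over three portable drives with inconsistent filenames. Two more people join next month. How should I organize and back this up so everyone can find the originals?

I'd move everything to one institutional server share, make the originals read-only, and keep a searchable index. Ask IT this week for about 15 to 20 TB, depending on your scanning rate, and confirm that it includes snapshots and an off-site backup.

Then work in this order:

- Copy each drive untouched into its own folder using rsync, Robocopy or rclone, and verify with checksums. Allow about a night per drive. Checksums also reveal duplicates with different names.
- Back up before tidying. Aim for three copies on two kinds of storage, one off-site, with automatic nightly updates. Keep versions, because plain syncing also copies deletions.
- Separate originals from analysis. File originals by project and scan date, and put QuPath projects and exports elsewhere.
- Build the index with one row per scan, covering unique ID, specimen, stain, date, owner, current path, old filename and checksum. A shared spreadsheet is enough. The label photo embedded in most scans helps identify mystery files.
- Name new scans consistently, such as S00421_M17_HE_2025-03-14, with no patient identifiers. Have them land in an incoming folder that one named person indexes and files weekly.

I'd leave the old filenames alone and let the index do the finding. Formats such as MRXS and VSI depend on companion folders and can break when renamed. Existing QuPath projects will also need their image paths updated after the move.

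If institutional storage is unavailable or too expensive, a NAS with four 12 TB drives in RAID 6 gives about 24 TB, though it still needs its own backup. Cloud archive storage suits the off-site copy, but check retrieval fees and approval for patient material. OMERO is better if you want browser viewing and someone can maintain it.

Before the newcomers arrive, write a one-page guide, restore a few slides from backup, and ask a colleague to find a scan using only the index. Keep the portable drives unchanged until both tests pass.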